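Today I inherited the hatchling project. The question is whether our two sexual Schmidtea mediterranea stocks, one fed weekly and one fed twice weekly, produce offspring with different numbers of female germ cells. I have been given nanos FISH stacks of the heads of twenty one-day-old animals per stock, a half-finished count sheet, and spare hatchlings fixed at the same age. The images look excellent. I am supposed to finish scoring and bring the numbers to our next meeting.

Before I finish that sheet, I need to decide what qualifies as a germ cell. Beside the hatchling brain, more than half of the nanos cells, roughly 60%, are piwi-1 negative and likely somatic. Good images cannot help, because the nanos in those cells is real. I would be reporting about two and a half times the true number, and a difference between stocks could come entirely from the extra cells. Only in the dorsolateral male region would nanos be enough.

Could I use klf4l? It marks just over half of the female germ cells, so I would trade an overcount for an undercount. Using piwi-1 by itself would bring in neoblasts. I need its overlap with nanos, so this is my order of work.

1. I will stain spares from both stocks for nanos and piwi-1 in distinct channels, add DAPI, and image the anteroventral and dorsolateral regions.
2. I will test whether a negative can be trusted. Almost every dorsolateral nanos cell should have piwi-1, and neoblasts as deep as my ventral cells should be obvious. If either check fails, I will troubleshoot the stain.
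3. With stock labels hidden and eyes excluded, I will call each channel separately, slice by slice. Both signals must enclose the same nucleus. A projection could lay a neoblast over a nanos-only cell.
4. I will record double positives per animal as germ cells and log nanos-only cells apart from them.
5. To use the old stacks, I will multiply their counts by the double-positive fraction from the matching stock, estimating uncertainty across animals.

If the staining is not ready for the meeting, I can show counts multiplied by 0.4, clearly marked as estimates. That factor is thinly supported, and applying it to both stocks assumes their fractions are equal. The comparison itself will have to wait for my measurements.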